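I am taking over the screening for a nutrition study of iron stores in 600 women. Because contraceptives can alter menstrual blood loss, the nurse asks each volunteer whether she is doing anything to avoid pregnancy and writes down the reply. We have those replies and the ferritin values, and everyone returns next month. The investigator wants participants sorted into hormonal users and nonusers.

My nonuser group could contain many hormone users. An open question misses even implants and injectables, whose reported use can double in some settings once they are named. Missed modern use can rival missed withdrawal and periodic abstinence.

At the return visit, we will describe each unmentioned method to every woman, including those who said no, and ask about the month before her blood draw. I will store both answers and request insertion or injection dates, since prompts may invite overreporting. Evidence elsewhere is mixed, so I must check how many women actually change groups.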